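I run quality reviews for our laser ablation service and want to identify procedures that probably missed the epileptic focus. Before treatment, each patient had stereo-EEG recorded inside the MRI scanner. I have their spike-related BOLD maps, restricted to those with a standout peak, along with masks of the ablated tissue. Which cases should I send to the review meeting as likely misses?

Listing every unablated peak as a miss could blame procedures that worked. Signal dropout around contacts may push the real target down the ranking, so destroying a lesser cluster may suffice.

Compare each mask with all significant clusters. Refer a case as a likely miss only when every cluster escaped. If the peak survived but some significant activation was ablated, mark it indeterminate, without counting it as a hit.

The supporting evidence concerns resection, and is slim and mixed across groups, so verify these labels against your own one-year seizure outcomes first.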